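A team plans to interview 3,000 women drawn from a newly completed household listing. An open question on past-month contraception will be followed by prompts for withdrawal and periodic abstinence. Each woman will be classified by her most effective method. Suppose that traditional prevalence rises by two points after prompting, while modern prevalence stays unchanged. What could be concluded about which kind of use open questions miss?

Model answer. An outdated sampling frame is not a concern, since the listing is new.

The weakness is that omissions are sought in only one category. Where nobody looks, none will be found, whether or not they exist.

Here modern methods get no second question, so their stability is built in. The team could conclude that some traditional use goes unvolunteered. Concluding that women volunteer all their modern use could badly understate it.

Naming modern methods can reveal many more users, and sometimes doubles implant and injectable reports, perhaps because these don't feel like present activity. Under this team's coding, the modern gain is typically the greater one. Counting every method brings the two closer, and either may lead.

The team should describe every unmentioned method to all respondents, keep the two sets of answers apart, and compare weighted gains under both rules. Published experience is mixed, so it should check this in a local pilot before claiming either ranking.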